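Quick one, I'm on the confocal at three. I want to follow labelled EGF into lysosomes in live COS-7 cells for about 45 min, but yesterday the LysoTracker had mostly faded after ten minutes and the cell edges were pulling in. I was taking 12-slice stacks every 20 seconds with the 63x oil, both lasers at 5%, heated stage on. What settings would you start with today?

Start with three slices about 1 µm apart every 60 seconds, with both lasers at 0.5 to 1%. That's at least 60 times less light. Fading plus retracting edges most likely means phototoxicity, and COS-7 cells are flat enough for a few slices.

Use 512 by 512, about 1 µs dwell and no averaging. Open the pinhole to 1.5 to 2 Airy units and raise the gain before the power. Find cells in transmitted light and use focus lock. This will show EGF arriving in lysosomes. To track individual vesicles, add a short single-plane burst around 20 to 30 minutes.

Load LysoTracker at 50 nM for 30 minutes, using Deep Red if you have it and it suits your EGF label. Keep the dish covered at 37°C, with CO2 or 20 to 25 mM HEPES, since a heated stage alone won't hold the pH.

Before adding EGF, run ten minutes on a spare dish, then look at an unimaged field. If only the imaged cells suffer, drop to one plane every two minutes. If both fields look bad, check the medium, temperature and evaporation. The oil objective draws heat from the cells, so turn on its heater or the enclosure now.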